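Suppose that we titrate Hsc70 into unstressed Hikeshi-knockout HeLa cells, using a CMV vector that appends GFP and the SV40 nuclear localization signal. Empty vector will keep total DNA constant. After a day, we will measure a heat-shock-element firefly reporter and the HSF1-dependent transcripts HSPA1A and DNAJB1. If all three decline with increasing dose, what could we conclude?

The familiar worry, that higher doses simply burden cells with more DNA, is met by the constant total. A subtler concern is that the regulator must cross a boundary in cells missing its transporter, and being made does not ensure getting in. An NADPH sensor with a long linker, for example, is expressed yet fails to accumulate in mitochondria, for unknown reasons.

Ordinary Hsc70 is likewise stranded in these knockouts. Overexpressing it brightens the reporter, possibly by preserving cytoplasmic luciferase, and so hides its ability to repress.

That failure requires the chaperone to depend on Hikeshi for entry. Our vector supplies a classical signal recognized by importin-α/β, a route known to let Hsc70 suppress the reporter in these very cells. We can therefore take the matching declines at face value and conclude that nuclear Hsc70 represses HSF1-driven transcription.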